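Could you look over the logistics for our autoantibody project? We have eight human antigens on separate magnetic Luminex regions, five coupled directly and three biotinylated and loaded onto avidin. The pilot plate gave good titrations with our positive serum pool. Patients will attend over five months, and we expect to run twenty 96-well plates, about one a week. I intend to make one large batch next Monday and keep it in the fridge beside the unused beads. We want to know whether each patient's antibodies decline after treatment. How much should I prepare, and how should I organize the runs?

Your three avidin-captured antigens would be spending five months in the fridge, and they are the kind most likely to drift. The supplier's storage advice covers bare beads, whereas the attached protein sets your shelf life. Some signals can climb while others sink, hiding or mimicking a treatment response, and no single plate factor corrects both. Freeze the batch in single-run portions on the day you make it.

1. Once coupling, loading and blocking are finished, suspend each region in PBS, pH 7.4, containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. You do not need glycerol.
2. Count the beads. Allow 500 per region per well, aiming to read at least 30. With 25% excess, each tube needs 96 × 500 × 1.25 = 60,000. Twenty runs, four spares and two check tubes require 1.56 million per region after coupling losses.
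3. Put the tubes straight into −80°C, shielded from light, leaving one per region at 4°C.
4. After 24 hours, thaw one set and test it beside the refrigerated set, using triplicate dilution series of serum reactive to all eight antigens. The curves should overlap. The coefficient of variation between conditions (100 × standard deviation / mean) should generally be under 10%, much like that between replicates. Couple any antigen that fails in small, fresh batches instead.
5. Each week, thaw one tube per region, resuspend and pool. Never refreeze leftovers, since repeated cycles are untested.
6. Put freshly thawed control serum on every plate and chart each antigen at a dilution in its linear range. Investigate increases as well as decreases, and run any replacement batch alongside the current one.

Your schedule fits the working limit of six months frozen, against one month refrigerated. Those limits reflect one laboratory's practice, and direct evidence covers only brief freezing of viral antigens, so steps 4 and 6 are essential for your human proteins.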